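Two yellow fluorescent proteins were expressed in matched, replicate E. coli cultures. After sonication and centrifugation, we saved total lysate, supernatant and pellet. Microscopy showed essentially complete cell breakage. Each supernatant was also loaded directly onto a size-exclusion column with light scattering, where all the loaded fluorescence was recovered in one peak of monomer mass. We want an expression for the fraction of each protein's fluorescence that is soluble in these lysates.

A centrifuge separates material by how fast it sediments, so a supernatant holds both dissolved molecules and any particles too small to pellet.

Let D be the fluorescence from dissolved protein and A the fluorescence from aggregates. A need not be zero, because a fluorescent protein can fold, shine and still aggregate. Let f be the fraction of A that remains suspended after the spin. With complete lysis, the supernatant signal is S = D + fA, and the pellet signal is P = (1 − f)A.

The quantity we want is D/(D + A). The quantity we measure is S/(S + P), which equals (D + fA)/(D + A). It is therefore too high by fA/(D + A).

Sonication can raise f, probably by fragmenting aggregates, so that a poorly soluble protein looks soluble. When fA is unknown, the better measurement is extraction in a mild detergent such as B-PER, without sonication. This preference comes from practical experience, and results differ between labs, so check it by lysing split cultures both ways before depending on it.

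Here, however, fA has been measured. Suspended aggregates would have eluted early or been lost on the column, yet all the loaded fluorescence emerged as monomer. Thus fA is effectively zero, S equals D, and the usual calculation holds for these lysates:

1. Resuspend each pellet in lysis buffer to the volume of its supernatant.
2. Dilute the fractions until readings are linear, subtract the background and correct for dilution.
3. Confirm that S + P approximately matches the total lysate.
4. Calculate S/(S + P) for each culture and average by protein.
5. Treat a difference smaller than the variation between cultures as a tie.

Report these values as the soluble fraction of fluorescent protein. The existing samples are sufficient, and no new extraction is needed.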